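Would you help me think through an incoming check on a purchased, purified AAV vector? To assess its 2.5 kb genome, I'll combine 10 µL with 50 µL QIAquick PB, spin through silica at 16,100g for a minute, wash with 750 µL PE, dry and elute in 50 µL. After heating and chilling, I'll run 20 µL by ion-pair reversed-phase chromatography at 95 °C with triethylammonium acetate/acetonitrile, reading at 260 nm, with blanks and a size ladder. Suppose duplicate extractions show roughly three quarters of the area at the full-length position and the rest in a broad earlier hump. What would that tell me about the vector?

A 2.5 kb single strand weighs roughly 0.8 MDa, so 10 µL at 10¹³ genomes/mL contains about 140 ng, of which at most 55 ng is injected. That is far below the silica's microgram capacity and adequate for UV detection, although a tenfold lower titre would make a broad hump hard to integrate. Five volumes of PB supply ample chaotrope to open capsids and bind DNA.

Complementary AAV strands could reanneal and create extra peaks. However, 95 °C with acetonitrile should melt those duplexes, leaving retention governed mainly by length, so earlier material is reasonably read as shorter DNA.

Heat could also create fragments. Producing the whole hump would require breaking about a quarter of the molecules during analysis. Some depurination will occur, but backbone cleavage is a second, slow step, and minutes near neutral pH should break roughly a few percent. Doubling the hot residence time would reveal any larger contribution.

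The likeliest reading is therefore a predominantly full-length vector, with about a quarter of the recovered nucleic acid mass in heterogeneous shorter species, provided the hump is absent from the blanks. Because absorbance measures mass, the intact fraction by number is lower: if the fragments average half length, about 60% of molecules are full length. The hump is consistent with truncated genomes but could include host or plasmid DNA. Nuclease treatment before extraction would show whether it is packaged, and sequencing would identify it. Empty capsids and potency need separate measurements.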